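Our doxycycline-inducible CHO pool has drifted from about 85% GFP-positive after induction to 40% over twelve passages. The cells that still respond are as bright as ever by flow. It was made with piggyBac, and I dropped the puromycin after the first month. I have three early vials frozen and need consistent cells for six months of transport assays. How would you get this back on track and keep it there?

I'd thaw one early vial, put it back on puromycin and bank it before starting assays. A growing negative population alongside fully bright responders most likely means silencing, or overgrowth by cells that never expressed well. Bad doxycycline would usually dim the responders too.

- Let the cells recover for 24 to 48 hours, then select at your original dose for about a week. CHO typically needs 5 to 10 µg/ml, and a flask of parental cells will confirm that it kills.
- Induce a sample and check that you're back near 85%. Test for mycoplasma, then freeze 15 to 20 uninduced working vials, leaving the other two originals untouched.
- Maintain on puromycin, omitting it from assay plates. Use tetracycline-free serum, since leaky transporter expression can give nonresponders a growth advantage.
- Replace the culture every six to eight passages, thawing the next vial a week ahead. Never return induced cells to the stock.
- Run an induced well by flow with each assay and set a cutoff now, such as 75% positive. Include uninduced cells and a reference substrate so you can compare transport between batches.

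Puromycin only selects for the resistance cassette, so the inducible promoter can still go silent in resistant cells. To see how much protection it offers, reselect a flask of the drifted pool for a week and induce again. Substantial death followed by a restored response means selection should help hold the line. If they survive and stay near 40%, you'll be relying mainly on the passage limit.

If the early cells also drift too quickly, induce briefly, sort the GFP-positive cells and expand them without doxycycline before banking. The longer fallback is to pick a dozen or more clones and keep two or three that stay uniform over fifteen passages. That takes two to three months, so run assays on the fresh pool meanwhile, and favour moderate expression with good transport over maximum brightness.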